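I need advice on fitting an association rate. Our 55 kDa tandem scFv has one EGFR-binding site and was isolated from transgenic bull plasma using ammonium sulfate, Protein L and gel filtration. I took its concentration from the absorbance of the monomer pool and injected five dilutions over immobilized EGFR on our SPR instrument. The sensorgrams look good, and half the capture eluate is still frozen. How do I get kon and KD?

Ordinarily you would fit using the absorbance concentrations, but any bovine protein in the pool makes kon too low and KD too high. Protein L can retain cattle IgG, albumin–product complexes and kappa chains, whose roughly 50 kDa form shares the monomer peak. Establish purity first.

1. Transfer the frozen eluate into PBS at pH 7.2 and pass it through Protein G. Your fragment, lacking an Fc, should be in the **flow-through**, with most IgG left behind.
2. Confirm its recovery, and use ELISA to find IgG removal, which is 1 − (mass remaining / mass loaded).
3. Run Superdex 200 and inspect 500 ng per fraction on silver-stained 8% gels, with and without reduction. Disulfide-linked kappa dimers go from about 50 to 25 kDa, whereas product stays near 55. Use blots to tell albumin from product.
4. Take the cleanest monomer, away from the dimer shoulder. If kappa persists, quantify product specifically and check binding to an antigen-free surface.

Then repeat the injections, fit a 1:1 model with the corrected concentrations, and calculate KD = koff / kon.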